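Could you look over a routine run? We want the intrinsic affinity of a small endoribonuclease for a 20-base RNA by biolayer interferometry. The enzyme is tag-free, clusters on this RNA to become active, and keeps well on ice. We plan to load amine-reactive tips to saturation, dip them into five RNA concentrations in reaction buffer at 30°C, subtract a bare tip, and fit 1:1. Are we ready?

Consider what your falling trace contains. It records all the material lost, yet you will translate it into a single process. Whatever else contributes gets included, and a blank lacking that contribution can't remove it.

People extracting magnetic particles from bacteria face similar bookkeeping. They measure yield as total iron, and a poorer extraction can score higher, probably because unbroken cells come along with iron of their own.

Your equivalent of that extra iron would be cut RNA. Saturated tips may hold subunits close enough to form active clusters, and escaping fragments would raise the apparent off-rate. You could dismiss a tight binder as mediocre. Dense SPR surfaces can make a ring nuclease look some fiftyfold weaker, probably this way, without evident help from stacking. The evidence is limited to one protein, so test yours before trusting the run.

Load tips at about six densities, starting with twofold protein dilutions from 1 µM to 30 nM. Obtain a non-cleavable version of the RNA, confirm by HPLC that it survives the enzyme, and run both RNAs at every density. If turnover is responsible, native KD should drop as loading drops while the analogue's holds steady. If both move, investigate avidity or mass transport. Report the native low-density plateau, checking that the analogue gives a similar value.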